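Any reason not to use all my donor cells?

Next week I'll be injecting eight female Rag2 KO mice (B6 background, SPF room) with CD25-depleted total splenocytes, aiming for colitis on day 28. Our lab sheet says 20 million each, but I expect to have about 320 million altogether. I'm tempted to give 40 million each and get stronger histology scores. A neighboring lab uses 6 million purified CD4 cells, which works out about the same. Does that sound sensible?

Stick to the sheet. At 40 million, your mice will put on weight and have normal colons.

Your arithmetic is fine, but your neighbors leave out the B cells. You would be giving 6 million conventional CD4 cells plus B cells plus the CD25-negative Foxp3+ Tregs that slip through depletion, and that trio blocks colitis. No two of them are sufficient. At 20 million you transfer only about 3 million conventional cells, too few for protection, and disease is severe. One suggestion is that T cell competition and restraint by B cells hold back the effectors, though the dosing advice doesn't depend on it.

If you really want the extra T cells, deplete B220+ cells as well and inject 20 million counted afterward, or use 6 million enriched CD4+CD25− cells. Both cause colitis.

You hardly need a harsher model, however. The standard dose is lethal to most recipients by four to five weeks, so check them frequently and euthanize at your humane endpoints. Give each mouse 20 million by tail vein and use the surplus for staining controls.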